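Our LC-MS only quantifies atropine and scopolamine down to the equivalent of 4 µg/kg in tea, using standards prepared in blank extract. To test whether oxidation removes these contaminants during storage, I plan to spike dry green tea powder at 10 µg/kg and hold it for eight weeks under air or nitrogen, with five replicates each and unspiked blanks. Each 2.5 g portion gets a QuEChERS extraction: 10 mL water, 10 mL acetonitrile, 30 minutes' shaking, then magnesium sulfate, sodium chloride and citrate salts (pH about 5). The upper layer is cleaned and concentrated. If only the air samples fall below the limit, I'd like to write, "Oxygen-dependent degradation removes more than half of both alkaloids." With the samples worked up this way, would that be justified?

Your sentence rests on a result below 4 µg/kg meaning that oxygen removed more than half of the original 10. The unspiked blanks cover existing contamination, and the nitrogen samples cover losses unrelated to oxygen. Standards in blank extract correct for ion suppression, but they never pass through the extraction, so alkaloid lost during work-up looks just like alkaloid lost during storage.

How much might that be? Citrate-buffered QuEChERS was designed for pesticides, most of which are uncharged at pH 5 and move readily into acetonitrile. Atropine and scopolamine are bases, with pKa values near 10 and 7.6, so both are more than 99% protonated at that pH. The wet acetonitrile layer will take up some of the charged forms, but a substantial share could remain in the water you discard. You haven't given a recovery figure that rules this out.

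Suppose recovery were 45%. An intact spike would read 4.5 µg/kg, and a loss of only 15% under air would bring it to about 3.8. You would see exactly your predicted pattern with most of the alkaloid still in the tea. Five replicates could all agree, because they would share the same bias.

Does the nitrogen comparison cancel that bias? It would if you had two measured values to divide, but a result below the limit gives you only an upper bound. To show that air samples contain less than half as much, the nitrogen samples must read at least 8 µg/kg for each alkaloid, with some margin for scatter. Merely staying above 4 is not enough, and reaching 8 requires at least 80% recovery even with no storage loss.

So that outcome alone would not justify the sentence. Before starting storage, replace the citrate buffer with an alkaline partition at about pH 10, processing promptly because these esters can hydrolyse in base. Then verify recovery and the quantification limit for both compounds in tea spiked before extraction at 4 and 10 µg/kg. Claim “more than half” only if the air samples fall below that verified limit and the nitrogen samples measure clearly more than twice it.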